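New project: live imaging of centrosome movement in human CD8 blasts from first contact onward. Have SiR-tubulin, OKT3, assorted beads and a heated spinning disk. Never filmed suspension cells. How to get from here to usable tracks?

Start by dropping cells onto OKT3-coated glass while the microscope is already acquiring. You catch first contact at a known plane, and the cells hold themselves in place.

1. Coat #1.5 chambers with 10 µg/ml OKT3 overnight at 4°C, then wash. Include an ICAM-1 or poly-L-lysine well as a comparison.
2. Rest the blasts overnight away from activation beads, then label with 100 nM SiR-tubulin for 1 to 2 hours. If efflux leaves them dim, try 10 µM verapamil, bearing in mind that it can affect T cell signaling.
3. Warm the stage and objective to 37°C for an hour. Use phenol red-free medium, with HEPES if you have no CO2.
4. Focus on the glass with a 60x or 100x objective and engage the focus lock. Start recording, then gently add about 50,000 cells in 20 µl to a shallow layer of medium. Use a fresh well for each movie.
5. Collect 12 µm stacks at 0.6 µm steps every 10 seconds for 15 to 20 minutes, with 50 to 100 ms exposures at low power. Add brightfield or a dim membrane label to time contact. Polarization usually takes a few minutes.
6. Track the bright microtubule focus in 3D with TrackMate, starting with a 1 µm spot diameter and 2 µm linking distance, and check the tracks by eye.
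7. Align each track to that cell's first contact and plot height above the glass. Extract speed and time to come within 1 µm of the surface, also reporting cells that never arrive. Aim for 20 to 30 cells from each of three donors.

SiR-tubulin can stabilize microtubules, so first check that labeled and unlabeled cells polarize equally by fixing at 15 minutes and staining pericentrin, including verapamil if used.

If z precision proves limiting, try immobilized 5 µm OKT3 beads. Side contacts put the movement in the sharper xy plane, though you will catch fewer events. Primary T cells can engulf anti-CD3 beads within minutes, and an enclosed bead near the centrosome can mimic polarization. How often your blasts will do this is uncertain, so check stacks with a membrane label, track only while the bead is clearly external, and return to glass if uptake is common.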